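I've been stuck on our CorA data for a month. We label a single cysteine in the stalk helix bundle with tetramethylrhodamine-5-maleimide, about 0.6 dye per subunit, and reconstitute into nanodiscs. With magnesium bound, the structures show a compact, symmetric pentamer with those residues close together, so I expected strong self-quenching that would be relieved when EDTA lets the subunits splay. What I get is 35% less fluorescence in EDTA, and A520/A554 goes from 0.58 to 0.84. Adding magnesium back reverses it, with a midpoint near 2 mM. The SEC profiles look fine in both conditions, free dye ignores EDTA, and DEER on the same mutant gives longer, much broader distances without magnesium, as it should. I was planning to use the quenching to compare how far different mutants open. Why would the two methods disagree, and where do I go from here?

The methods probably agree, and your dyes are stacking better when the bundle loosens. DEER measures spin label separation, whereas TMR quenching requires two dyes to meet face to face. This dye has almost no linker, so the compact magnesium-bound stalk can hold neighbors close but unable to pair. Without magnesium, mobile subunits let them find each other, and because CorA becomes asymmetric, some neighbors can approach even as the average distance grows.

The rise in A520/A554 alongside dimming is good evidence for more dimers. Reversibility and the 2 mM midpoint fit normal magnesium sensing, and your controls argue against aggregation or a direct EDTA effect. The remaining concern is that dye pairing itself stabilizes a distorted state.

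Here is what I would do next:

- Label at about 0.05 to 0.1 dye per subunit, so most fluorescent pentamers carry one dye. The ratio change and quenching should largely disappear. Persistent quenching would suggest an additional local effect, such as contact with tryptophan, and a reason to move the site.
- Measure anisotropy on that sample and your 0.6 sample. A drop in EDTA with sparse labeling would support greater dye mobility. With heavy labeling, energy transfer between dyes (homo-FRET) lowers anisotropy, so separation should raise it toward the sparse value. Check that the mean lifetime stays constant across samples and conditions, since transfer to dark dimers could also raise anisotropy.
- Titrate magnesium at about 0.3 and 0.6 dye per subunit. Matching midpoints suggest that pairing is benign, while a shift means you should label less or choose a more exposed site. Calculate free magnesium and buffer well, since binding to EDTA releases protons.
- Revisit the DEER modulation depth. Pairs below roughly 15 to 20 Å are largely missed, so look for close contacts through broadening in low-temperature continuous-wave EPR.

I would drop the plan to rank opening by quenching amplitude, because it mixes labeling, mobility, geometry and state populations. The assay is still useful for comparing magnesium midpoints and kinetics, with matched labeling and each curve normalized to its own endpoints. Fit quenching and anisotropy separately, since their midpoints can differ. Prefer anisotropy if its controls hold, but do not convert it to distance. Screen the mutants that way, then take the most interesting two or three to DEER for the extent of movement and a magnesium flux assay for actual pore opening.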